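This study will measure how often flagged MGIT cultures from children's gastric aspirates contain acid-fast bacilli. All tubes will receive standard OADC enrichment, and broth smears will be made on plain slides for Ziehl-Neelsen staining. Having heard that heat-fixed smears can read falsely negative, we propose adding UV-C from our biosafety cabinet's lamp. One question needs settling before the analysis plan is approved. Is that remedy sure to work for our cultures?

Yes, given an adequate dose. In positive clinical MGIT cultures, heat alone misses roughly a third, and following it with UV-C removes nearly all those errors. The albumin becomes a film that outlasts staining, in all likelihood keeping the bacilli with it.

Cabinet lamps differ in strength, so 4 hours on uncovered, upturned smears will be our starting minimum. We will compare 100-field counts from exposed and paper-masked positive smears, revisiting dose and albumin if both wash away. Once the exposure is confirmed, every study smear will receive it after heating.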